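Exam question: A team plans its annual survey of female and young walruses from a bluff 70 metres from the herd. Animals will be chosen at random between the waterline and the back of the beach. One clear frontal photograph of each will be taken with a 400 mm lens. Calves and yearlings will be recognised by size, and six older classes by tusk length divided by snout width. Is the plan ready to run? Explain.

Model answer: The weak point is that a length in space is inferred from one projection at an unknown angle. An image records true length multiplied by the cosine of the tilt out of its plane. Tilt can therefore only subtract, and an observer with nothing to compare against easily overlooks it.

Here, a nod that tips the tusk out of the image plane shortens it in the picture while leaving snout width unchanged. At 25 degrees, a true ratio of 0.70 reads as 0.63, crossing the boundary at 0.65 from the 6–9-year class into the 4–5-year class. The herd would seem richer in young females than it is.

The plan is not ready, because single stills tend to underestimate age even when they look well aligned. The team should film for about 40 seconds either side of the moment of selection, compare frames for every animal, and measure the one with the tusk most nearly perpendicular to the line of sight. On limited evidence, about a third of eight-class assignments can be expected to change with the frame, against about one in twenty broad ones. If filming and bursts are impossible, the team should report ages as 0–2, 3–5 and 6+ years, stating that the middle group is probably still inflated at the adults' expense.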